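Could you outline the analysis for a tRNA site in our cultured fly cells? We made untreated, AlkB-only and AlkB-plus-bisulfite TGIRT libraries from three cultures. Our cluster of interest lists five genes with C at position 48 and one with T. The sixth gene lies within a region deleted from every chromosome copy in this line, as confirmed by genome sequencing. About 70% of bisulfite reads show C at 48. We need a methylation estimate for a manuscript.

A cluster listing both C and T can give false methylation calls when the T gene is expressed and its uridine carries a modification that TGIRT reads as C. The main example is probable acp3U around position 20, which AlkB does not remove. Your only T gene is deleted, however, so all transcripts from this cluster encode C at 48. The ordinary calculation applies.

1. Trim adapters, filter poor reads and align with settings that allow C-to-T conversion. Record that the cluster represents five genes in this line. Check that trimming has not removed genuine leading Ts, which can inflate retention at the 5′ end.

2. Check conversion at cytosines expected to be unmethylated in the same cluster. Runs of retained C through stems, outside the established sites, suggest incomplete conversion. Apply the same filter for poorly converted reads to every culture.

3. Inspect position 48 in the untreated and AlkB-only libraries. It should read overwhelmingly as C in both, because m5C does not alter base pairing during reverse transcription. Investigate any substantial mismatch before quantifying.

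4. Count C and T at position 48 in each bisulfite library and calculate C/(C+T). Do not divide by five sixths. The share of transcripts encoding C is one, and there is no uridine contribution to subtract.

5. Compare the value with your conversion background and confirm the position numbering against the tRNA structure. Position 48 is an established m5C site, so strong retention among well-converted neighbours is entirely plausible.

6. Report each culture's value and coverage, followed by the mean and spread across cultures.

Provided those routine checks pass, describe the site as approximately 70% methylated. State that this is an average over the expressed members of the cluster, since individual members could differ in their methylation levels.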